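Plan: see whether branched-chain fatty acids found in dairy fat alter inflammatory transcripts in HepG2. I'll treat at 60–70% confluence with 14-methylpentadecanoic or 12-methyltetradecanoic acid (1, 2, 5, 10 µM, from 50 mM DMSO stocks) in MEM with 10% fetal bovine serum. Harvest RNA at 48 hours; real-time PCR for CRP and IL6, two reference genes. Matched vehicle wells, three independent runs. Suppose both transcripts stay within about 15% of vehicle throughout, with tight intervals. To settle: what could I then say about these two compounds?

The meaning of a flat result depends first on exposure. Medium with 10% serum contains roughly 30–40 µM albumin, which will bind most of either fatty acid. Binding would undermine the result if it kept the compounds from cells, but it is reversible, and hepatocytes normally take up fatty acids from albumin. It therefore makes the doses nominal without invalidating them. DMSO, at no more than 0.02% and matched, is negligible.

A second concern is that unstimulated HepG2 express little CRP and IL6, so a flat response could reflect assay background. However, signals near the detection limit usually scatter widely, making tight intervals across independent runs unlikely. Specific products well clear of the no-template and no-reverse-transcriptase controls would dispose of this concern.

The result would support a bounded negative conclusion: neither compound, at nominal concentrations of 1–10 µM in 10% serum, appreciably changes basal CRP or IL6 mRNA in HepG2 at 48 hours. Changes larger than the interval limits, about 15% if the intervals also fall within that range, would be excluded. The conclusion would not extend to earlier transient responses, higher doses, other genes or suppression of cytokine-induced inflammation, which were not tested.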